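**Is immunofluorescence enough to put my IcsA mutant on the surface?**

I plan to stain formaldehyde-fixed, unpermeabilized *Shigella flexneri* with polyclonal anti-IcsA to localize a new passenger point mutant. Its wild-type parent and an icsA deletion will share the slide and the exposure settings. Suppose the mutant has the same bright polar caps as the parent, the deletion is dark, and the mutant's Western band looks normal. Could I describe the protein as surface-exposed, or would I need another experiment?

**Best answer**

Yes, that would be enough.

The result that needs more work is a normal blot with dark cells. In *S. flexneri*, changing IcsA's C375 or C379 to serine eliminates staining of fixed, intact bacteria by at least one polyclonal antibody, even though the passenger is exported and the same antibody sees normal amounts on a Western. Faced with a dark mutant, you would therefore check whether proteinase K digests the passenger on intact cells while sparing a periplasmic control, and confirm by shedding or surface tag staining.

Your mutant, however, would be bright. An antibody that cannot reach or recognize its epitopes loses signal, and that cannot create polar caps. The dark deletion shows that the fluorescence depends on IcsA, and leaving the cells unpermeabilized means the antibody is binding from outside. A digest or a tagged construct would only answer a question your slide had already settled.

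Show the three strains at matched exposure and score the mutant as surface-exposed.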